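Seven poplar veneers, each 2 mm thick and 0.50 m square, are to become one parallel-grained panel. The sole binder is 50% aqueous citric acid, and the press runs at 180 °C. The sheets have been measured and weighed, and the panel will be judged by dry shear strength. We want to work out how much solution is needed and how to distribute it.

Shear strength develops as acid esterifies wood polymers across touching surfaces, so each joint needs acid and close contact. Symmetry suggests coating both faces, but such joints can delaminate severely, for reasons still unconfirmed. Therefore, pair one coated face with bare wood.

With n plies there are n − 1 joints, hence n − 1 coatings. For face area A in square metres, solution mass is 134 × A × (n − 1) grams. Here that makes 201 g, or 33.5 g atop each of the lower six sheets. Dry them, stack with the bare seventh uppermost, and press in stages peaking at 3 MPa.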